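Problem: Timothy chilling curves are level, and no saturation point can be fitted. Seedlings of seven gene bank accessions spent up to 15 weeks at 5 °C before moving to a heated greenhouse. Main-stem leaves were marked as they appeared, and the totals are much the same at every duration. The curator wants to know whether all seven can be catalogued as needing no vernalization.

The usual test looks for a fall in final leaf number, as in winter cereals, but timothy often keeps the same count even when cold hastens heading by weeks or is essential for it. Catalogue these accessions as undetermined and measure flowering directly.

Chill vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, staggering starts so that all finish together. Include known northern and southern checks. Grow everything at 15–20 °C in 16 h days for about 100 days, recording heading dates and every plant that fails to head. Score main and side tillers separately as vegetative, elongating (nodes but a vegetative apex) or generative.

Enter "cold-requiring" if only chilled plants head, "facultative" if cold advances or increases heading, and "unresponsive" if unchilled plants head just as quickly and completely. Put the photoperiod in the entry, because northern types can need cold at 16 h yet flower without it at 20 h. Heading can vary between runs, so confirm that the checks separate and repeat the trial.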